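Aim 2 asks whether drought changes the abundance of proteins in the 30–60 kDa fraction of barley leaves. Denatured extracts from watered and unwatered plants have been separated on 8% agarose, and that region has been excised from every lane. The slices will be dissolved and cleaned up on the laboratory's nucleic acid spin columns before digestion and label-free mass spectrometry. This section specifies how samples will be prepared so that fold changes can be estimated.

Add fresh DTT to about 1% before heating any slice. Otherwise much of the protein apparently binds the silica but fails to elute, which could distort fold changes. DTT in the eluent alone is insufficient.

Dissolve in final concentrations of 5 M NaI and 1 M NaCl, just below pH 5. Bind, rinse with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris, pH 8. Remove SDS before mass spectrometry.

Because the benefit's size is uncertain, first measure recovery of a known input with and without DTT.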